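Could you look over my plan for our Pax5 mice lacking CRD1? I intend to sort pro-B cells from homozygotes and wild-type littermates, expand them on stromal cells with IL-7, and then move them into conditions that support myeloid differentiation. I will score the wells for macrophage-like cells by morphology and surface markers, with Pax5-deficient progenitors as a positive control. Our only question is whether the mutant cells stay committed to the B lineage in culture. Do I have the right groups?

Yes, those groups will answer it. Extra genotypes matter with this allele when you want to measure how much B cell development in the mouse depends on CRD1. Homozygotes carry roughly two to three times the normal amount of Pax5 in pro-B cells, and the developmental defect is worse when the deletion sits over a null and the protein is nearer normal. That kind of project needs both doses.

You are asking only about commitment in culture, and there one and two copies of a CRD1-lacking allele give the same answer. Further crosses would not change your conclusion.

Sort the pro-B cells using markers other than CD19, since severe Pax5 mutants largely lack it, and check the purity so that stray myeloid cells are not mistaken for converted ones. Prepare independent cultures from several mice of each genotype, switch them at the same time, and confirm that the positive control produces myeloid cells. Then score homozygotes against wild type as planned, and state the result as a conclusion about commitment in culture.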